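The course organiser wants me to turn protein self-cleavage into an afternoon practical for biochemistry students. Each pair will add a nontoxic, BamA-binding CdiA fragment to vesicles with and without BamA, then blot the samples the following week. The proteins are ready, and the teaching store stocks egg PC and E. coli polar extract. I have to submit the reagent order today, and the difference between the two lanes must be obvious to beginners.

I will order DMPC. Egg PC is largely unsaturated and will probably give no cleavage. So will polar extract, despite supporting BamA's folding activity, because CdiA apparently just docks on BamA and inserts itself. Saturated C10–C14 PCs permit the reaction, and C14 does so best. After four hours at a steady 25 °C, students should see most of the fragment cut with BamA and only about a tenth without it. This is known for just one construct, so I will rehearse both lanes with ours before the class.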